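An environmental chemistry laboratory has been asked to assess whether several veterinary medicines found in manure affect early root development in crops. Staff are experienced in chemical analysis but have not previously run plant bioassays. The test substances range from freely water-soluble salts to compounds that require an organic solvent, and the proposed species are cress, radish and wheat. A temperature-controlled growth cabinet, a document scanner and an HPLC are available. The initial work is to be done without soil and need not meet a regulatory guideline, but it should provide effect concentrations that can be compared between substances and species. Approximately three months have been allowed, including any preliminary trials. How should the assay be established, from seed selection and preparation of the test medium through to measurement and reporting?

Use a root elongation test on filter paper in Petri dishes. Buy one untreated seed lot per species and confirm at least 90% germination. Start with ten seeds and 4 to 5 mL of solution per 9 cm dish, bagged against evaporation, for 72 hours in darkness at 22 °C. Adjust the duration to give control roots of 30 to 50 mm.

Prepare solutions in 0.5 mM calcium chloride with 2 mM MES at pH 6, since pH affects uptake. Apply poorly soluble compounds to the paper in acetone, evaporate fully, then add medium. Include plain and solvent controls, plus zinc sulfate as a reference toxicant. Measure initial and final dissolved concentrations by HPLC, and renew solutions daily if losses exceed 20%.

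Spend the first month on practice runs and tenfold range finding from 0.1 to 100 mg/L, within solubility. Then allow six weeks for three independent runs of six or seven concentrations, with four randomised dishes each, leaving two weeks for reporting.

Scan seedlings against black at 300 dpi and trace them in ImageJ, using the longest root for wheat. Score germination separately and treat the dish as the replicate. Fit log-logistic curves and report EC10 and EC50 with 95% confidence intervals, using measured molar concentrations. Where inhibition never reaches 50%, report the EC50 as above the highest concentration tested.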